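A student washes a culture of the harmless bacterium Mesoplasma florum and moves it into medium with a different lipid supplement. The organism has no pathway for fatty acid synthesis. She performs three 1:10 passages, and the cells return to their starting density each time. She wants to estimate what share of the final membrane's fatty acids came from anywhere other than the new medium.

When does dilution arithmetic overstate fatty acid replacement? It can do so when cells might keep making their own chains, as when synthesis is merely inhibited with cerulenin. The endpoint then needs GC/MS at each passage.

Does that concern apply to her culture? It does not, because this organism cannot synthesize fatty acids. Every chain was either inherited or taken from the new medium.

What should she report? She should use the ordinary formula, D^(-n), with dilution factor ten and three passages, and report an estimated 0.1%.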